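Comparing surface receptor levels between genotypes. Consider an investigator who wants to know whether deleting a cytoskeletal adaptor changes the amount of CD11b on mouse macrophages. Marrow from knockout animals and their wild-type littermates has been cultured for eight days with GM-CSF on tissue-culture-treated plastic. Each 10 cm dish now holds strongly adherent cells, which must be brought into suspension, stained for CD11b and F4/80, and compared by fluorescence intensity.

The customary harvest uses Accutase at 37°C, but this sacrifices some CD11b staining, probably through proteolysis, and can still leave about half the cells attached. Two genotypes need not suffer the same loss, even when processed together.

When intensity is the measurement, digestion should be brief and unheated, with a scraper finishing the job. The dish is rinsed with calcium- and magnesium-free PBS and held in 4 mL of Accutase at room temperature for ten minutes, never longer. Released cells are collected in cold medium containing 10% serum. The many that remain are gently scraped into cold PBS, and both fractions are pelleted together at 300 × g for ten minutes, washed, and stained with a panel that includes a viability dye.

The size of the loss is not well established and should be measured for each antibody. Parallel dishes, scraped after 15 minutes in EDTA on ice, supply a reference. An Accutase-to-EDTA intensity ratio in matched live gates that lies below one beyond replicate variation calls for shorter digestion or EDTA. Viability and subset proportions also deserve comparison, as even unheated Accutase can shift subset frequencies and F4/80 staining.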